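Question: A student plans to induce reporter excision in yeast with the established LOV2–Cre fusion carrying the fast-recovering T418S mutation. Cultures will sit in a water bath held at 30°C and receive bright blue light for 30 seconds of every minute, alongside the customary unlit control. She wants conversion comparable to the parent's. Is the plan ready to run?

Model answer: Warming by the lamp could change recombination, but the bath fixes the temperature. More interesting is the reliance on a mutation to change only one trait, since a protein's traits share structural supports. Removing GFP's lysines to prevent its disposal, for example, leaves it accumulating poorly, possibly through misfolding.

Recovery mutations can likewise damage a LOV2 switch, causing dark excision that is mistaken for induction. Results differ between laboratories, so new variants or fusions should be checked. This combination, however, is already characterised: T418S remains a usable switch in yeast LOV2–Cre.

Its speed is no obstacle either. Although it recovers about 14 times faster in isolated LOV2, the fusion appears to deactivate only up to about twice as fast. It lags under sparse pulses but matches the parent when lit half the time, as here. She should run the plan as written and score excision against her unlit control.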